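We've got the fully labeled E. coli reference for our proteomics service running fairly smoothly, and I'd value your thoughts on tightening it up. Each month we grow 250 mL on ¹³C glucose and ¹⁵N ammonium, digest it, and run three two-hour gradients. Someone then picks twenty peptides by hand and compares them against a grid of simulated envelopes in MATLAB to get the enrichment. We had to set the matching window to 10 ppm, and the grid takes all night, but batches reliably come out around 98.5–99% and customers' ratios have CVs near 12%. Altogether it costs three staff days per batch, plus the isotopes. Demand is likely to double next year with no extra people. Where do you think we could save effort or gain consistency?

The biggest saving is to stop making it monthly. Grow six to twelve months' supply at next year's demand, pool it, qualify it once and store single-use aliquots at −80 °C. Isotope cost per sample stays similar, while most of the labor and batch variation disappear. Bridge each new lot against the old one, and track stability with a fixed light/heavy QC mix.

Next, replace the hand picking and grid with a script that fits a fixed panel of 50 to 100 clean, large peptides. Calculate envelopes with a direct centroid calculator such as emass and optimize the ¹³C and ¹⁵N enrichments against masses and intensities with lsqnonlin, which should take minutes. Validate on old batches, and check whether one gradient gives the same answer as three. It probably will.

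The 10 ppm window may be hiding simulation error. If you use isotopicdist with only the abundances changed, it can misplace highly enriched peaks by several ppm, probably because its defaults suit natural abundance. Check that a 100% simulation matches, well within 1 ppm, the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Then recalibrate each run and narrow the window to 1 ppm. The two enrichments trade off, distinguished mainly by a 6.3 mDa difference in their shifts, so without that accuracy, report combined enrichment or measure one independently.

Your enrichment and CVs are respectable, so I'd leave the growth recipe alone. If you currently mix after digestion, storing the reference as lysate and adding it beforehand is the likeliest way to improve the CVs, because it also corrects for digestion and cleanup losses.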